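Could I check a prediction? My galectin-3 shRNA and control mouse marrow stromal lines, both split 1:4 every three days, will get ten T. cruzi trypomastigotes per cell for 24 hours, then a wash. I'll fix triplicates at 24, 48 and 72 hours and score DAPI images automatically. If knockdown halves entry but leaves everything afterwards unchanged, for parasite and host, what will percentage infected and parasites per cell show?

The first thing I would consider is host cell turnover, since division shares parasites among daughters and death removes infected cells. To mimic a survival difference, the lines would have to diverge appreciably, for example by half a doubling over the two days after washing, which would shift parasites per cell about 1.4-fold. Your identical splitting schedule suggests that both double roughly every 36 hours, and you have stipulated equal behaviour after entry. Dilution will therefore affect both alike. Lysis and reinfection usually begin around day four or five, so they should contribute little by 72 hours. Host nuclei per field will give you a check from the same images.

The other consideration is that percentage infected saturates, because some cells take up several parasites. Assuming roughly random entry, 20% infected in controls would become about 11% in the knockdown, 50% would become 29%, and 80% would become 55%. Ten parasites offered per cell usually means far fewer entering, so this should soften the difference without hiding it, and your 24-hour value will show where you sit.

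You should see fewer infected knockdown cells at all three times, at a little over half the control percentage if infection is moderate. Within each line, that percentage should stay fairly level or drift down as the hosts divide. Parasites per cell, counted over all cells, should be about half the control value at 24 hours and remain about half as amastigotes multiply, giving parallel curves on a log scale. If you count per infected cell instead, the lines will look much more alike, with the knockdown roughly 5% lower at 20% control infection and 15% lower at 50%, because it has fewer multiple entries. An early gap followed by the same fold increase in both lines is what a pure entry defect predicts.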